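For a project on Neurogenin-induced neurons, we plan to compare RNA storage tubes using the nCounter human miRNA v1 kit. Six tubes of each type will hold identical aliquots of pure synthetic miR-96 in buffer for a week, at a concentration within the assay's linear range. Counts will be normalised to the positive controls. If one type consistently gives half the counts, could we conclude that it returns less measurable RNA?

Best answer: Letting a panel's counts stand for a sample's contents can be risky, because sequences are not all detected equally well. In induced neurons, this kit can overlook abundant miR-124, for reasons unknown, and so exaggerate every other miRNA's share.

That distortion needs a mixture, with one member recovered worse than another. Your tubes contain a single synthetic sequence, which the kit detects, and no cellular RNA. There is no unseen member, and the same probe reads the same molecule in both groups.

So yes, you could conclude that this tube type returns about half as much measurable miR-96 under your conditions. Normalise as planned, compare the two sets of six, and report the ratio with its confidence interval.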